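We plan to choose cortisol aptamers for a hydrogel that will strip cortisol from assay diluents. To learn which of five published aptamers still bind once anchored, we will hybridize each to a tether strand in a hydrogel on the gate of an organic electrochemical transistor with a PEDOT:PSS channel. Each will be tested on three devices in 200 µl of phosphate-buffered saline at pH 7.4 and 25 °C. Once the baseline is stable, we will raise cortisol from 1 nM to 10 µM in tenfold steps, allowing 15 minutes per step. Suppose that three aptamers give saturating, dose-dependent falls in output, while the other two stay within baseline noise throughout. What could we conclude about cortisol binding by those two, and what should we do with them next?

A flat trace could mean that anchoring abolished binding, but only if binding would otherwise have produced a signal.

Running out of cortisol is unlikely. The top step supplies 10 µM × 200 µl = 2 nmol, against an assumed 10 pmol of aptamer, and ten times more aptamer would still leave a large excess. Slow diffusion or a generally unsuitable device is also unlikely, since three aptamers responded in the same format. Very weak affinity, poor hybridization or misfolding on the tether remain possible, because these depend on the sequence.

The harder problem is detection. Cortisol is uncharged, so the signal should arise mainly when binding rearranges the charged DNA or changes the gate's capacitance. At an ionic strength near 0.16 M, the screening length is about 0.304/√0.16 = 0.76 nm, whereas an assumed 15-base-pair tether spans 15 × 0.34 ≈ 5 nm. Even a tether half that long exceeds the screening length. A conducting gel could bring the DNA closer to the sensing surface, but the response would still depend on how each aptamer moves. One that is already folded could capture cortisol tightly and stay electrically silent. The three responders do not exclude this, and a stripping gel needs only capture.

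You could therefore conclude only that those two give no signal in this device, with their binding unresolved. I am confident of that, though I cannot predict whether either binds.

Keep both, and compare all five by measuring cortisol removal directly. Equilibrate each tethered gel with your actual diluent at a realistic cortisol level, then measure what remains in solution by LC-MS. Use a large excess of anchored aptamer, at a concentration well above its expected dissociation constant, so that useful binding must cause visible depletion. Include a scrambled-sequence gel, since cortisol may partition into the matrix itself. Choose the aptamers that leave the least cortisol behind, whatever their transistor response.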